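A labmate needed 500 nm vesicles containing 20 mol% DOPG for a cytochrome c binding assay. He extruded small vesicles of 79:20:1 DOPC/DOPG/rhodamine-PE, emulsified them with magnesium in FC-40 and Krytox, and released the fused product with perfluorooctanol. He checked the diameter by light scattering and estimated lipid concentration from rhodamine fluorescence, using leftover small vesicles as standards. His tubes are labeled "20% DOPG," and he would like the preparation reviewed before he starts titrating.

The label is probably wrong by about twofold. DOPC and rhodamine-PE survive droplet fusion and release only about a third as well as DOPG, possibly because they escape into the oil. His recipe would therefore give a little over 40% DOPG, which a size measurement cannot reveal. He should rebuild it from measured retentions.

1. Secure good fusion. Combine 5.4 mM lipid and 20 mM Mg²⁺ with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Homogenize for three minutes at about 29,000 rpm, then release with perfluorooctanol.
2. Inspect the full size distribution. A peak under 200 nm suggests unfused vesicles, from too little Krytox and Mg²⁺ or too much lipid. At 13,000 rpm, use about 3 mM lipid.
3. Measure the pilot and its starting mix by LC-MS with internal standards. Divide each lipid's final standardized signal by its initial one, then divide by DOPG's ratio to get rᵢ. This step matters most.
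4. Convert target fractions tᵢ into starting fractions with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Provisional values of 1 for DOPG and one third for the others give about 7.7% DOPG, 91.1% DOPC and 1.2% dye.
5. Prepare a bracket, such as 6%, 8% and 11% DOPG. Track yield, since less DOPG can mean substantially fewer vesicles.
6. Repeat LC-MS on the products. Also compare zeta potentials with extruded standards of known DOPG content in the same buffer, remembering that leftover Krytox or Mg²⁺ can shift them.

His concentration estimate needs replacing too. Because dye is preferentially lost, his calibration understates DOPG roughly threefold.

The one-third figure rests on a single formulation, and the correction is untested, so the final measurement should decide what goes on the label. If he can accept smaller vesicles, extrusion alone will preserve his ratio.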